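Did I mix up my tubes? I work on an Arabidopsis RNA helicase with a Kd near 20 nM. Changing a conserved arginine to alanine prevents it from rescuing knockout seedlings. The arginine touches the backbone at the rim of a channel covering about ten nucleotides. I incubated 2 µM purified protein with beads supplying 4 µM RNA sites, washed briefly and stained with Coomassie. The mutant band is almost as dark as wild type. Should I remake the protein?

Calling this a mix-up would discard a perfectly plausible result, and calling the affinity unchanged would overread it. You removed one peripheral contact and left many others, so a strong band is the sensible expectation, however sick the seedlings are.

Your concentrations also conceal differences. Calculate the bound fraction of protein as [S − sqrt(S² − 4PR)]/(2P), with P for total protein, R for total RNA sites and S = P + R + Kd. You get 99% at 20 nM and about 92% at 200 nM. Coomassie will hardly distinguish those, and brief washes will separate them only if the mutant lets go during that time.

A faint band would be more likely with a small interface, a buried or base-specific contact, or misfolding. Reports on such mutants are limited and mixed, so test yours: normalize the bands to input, then titrate each protein against trace RNA in a gel shift. Consider partner binding as well, since an exposed arginine could be needed for that in the plant.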